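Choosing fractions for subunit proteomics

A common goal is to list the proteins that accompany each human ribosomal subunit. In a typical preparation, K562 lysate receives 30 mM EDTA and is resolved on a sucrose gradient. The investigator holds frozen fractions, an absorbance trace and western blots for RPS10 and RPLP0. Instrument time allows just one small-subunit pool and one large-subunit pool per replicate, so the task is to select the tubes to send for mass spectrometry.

Extract RNA from an aliquot of every tube, and pool the 18S and 28S peaks separately. Pooling by RPS10 risks cataloguing soluble cytosol, because this treatment appears to displace practically all RPS10 to the top of the gradient. RPLP0 is partly displaced, so some tubes containing it lack large subunits. These losses are documented only narrowly, and overlaying the blots on the rRNA profiles will check them locally. Describe the final lists as proteins that cosediment after EDTA, since authentic subunit components may be missing.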